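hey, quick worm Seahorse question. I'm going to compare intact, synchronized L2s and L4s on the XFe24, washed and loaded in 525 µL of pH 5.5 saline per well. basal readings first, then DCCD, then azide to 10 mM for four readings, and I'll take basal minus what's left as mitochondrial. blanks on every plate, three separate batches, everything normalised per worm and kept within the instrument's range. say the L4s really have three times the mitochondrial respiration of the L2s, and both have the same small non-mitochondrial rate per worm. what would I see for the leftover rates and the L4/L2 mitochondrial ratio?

Let's put the L2 mitochondrial rate at 1, the L4 rate at 3 and the shared non-mitochondrial rate at, say, 0.2. Basal readings are then 1.2 and 3.2. Now suppose we got the wrong ratio despite clean blanks and consistent batches. The step those can't check is whether azide really shuts down respiration inside both stages.

Could the larger L4s, with their thicker cuticle, be incompletely inhibited? If they kept a third of their mitochondrial respiration while the L2s kept none, we'd get a ratio of 2. Keeping 5% would give 2.85. Azide crosses barriers as small, neutral hydrazoic acid, with a pKa near 4.7, so at pH 5.5 roughly 14% is in the permeant form. Adding azide will push unbuffered saline towards neutral, but 10 mM acts on intact worms within minutes even there. The mild acidity can only help entry, and four readings should give us time to see a floor. DCCD enters more slowly and may act unevenly, but it drops out of our subtraction because azide blocks cytochrome oxidase regardless.

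Could hydrazoic acid vapour escape from the loaded ports and depress the basal readings? That would need a stock held acidic by a real buffer. Concentrated sodium azide in plain saline sets its own pH at around neutral or above, leaving very little in the volatile form. After injection, vapour no longer matters to basal readings we've already taken.

So we should see both stages fall to about the same small leftover rate per worm, and an L4/L2 mitochondrial ratio close to 3. The leftover will be a larger fraction of basal in the L2s, and the uncorrected basal ratio will be a little under 3. We should take the leftover from the settled azide readings, leaving out the first if it is still falling.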